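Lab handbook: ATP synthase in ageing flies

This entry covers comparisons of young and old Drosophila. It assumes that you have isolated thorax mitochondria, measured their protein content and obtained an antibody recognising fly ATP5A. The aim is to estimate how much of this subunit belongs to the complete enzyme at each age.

1. Choose high-resolution clear-native PAGE. The Coomassie G-250 in blue-native gels can strip F1 from Fo, possibly unequally between ages, and so imitate failed assembly. Detergent controls containing the dye cannot exclude this.
2. Optimise dodecyl maltoside (DDM) from 1–2.5 g per gram of protein, then keep the ratio identical so that extracts are comparable.
3. Load 5–10 µg of cleared extract on a 3–12% gel, using glycerol for density and Ponceau S to mark the front without Coomassie.
4. Use 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM at the cathode, because these micelles confer charge. Put 50 mM bis-tris-HCl at the anode. Keep both near pH 7.0.
5. Run at 4°C and retain the front, so that free subunits are counted.
6. Blot and report holoenzyme over total ATP5A as a semi-quantitative fraction. Confirm the band with an Fo antibody, since migration may differ in flies.
7. Check that young controls show little free F1. Evidence for dye damage is only qualitative, so run one extract by both methods and distrust F1 unique to the blue gel.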